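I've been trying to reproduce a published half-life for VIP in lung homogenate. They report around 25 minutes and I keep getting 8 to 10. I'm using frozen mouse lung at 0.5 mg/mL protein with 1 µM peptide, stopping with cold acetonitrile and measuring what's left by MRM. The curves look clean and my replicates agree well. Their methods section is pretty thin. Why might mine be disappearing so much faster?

Your homogenate probably has more accessible peptidase activity than theirs, and a threefold gap between labs is unsurprising. I'd check these in order:

1. The preparations may differ. Freezing releases intracellular proteases, and spinning can remove membrane peptidases. Compare fresh with frozen lung, and crude homogenate with supernatant, ideally after perfusing out blood.
2. They may have used less protein or saturating VIP. Try 0.2 mg/mL, which should give roughly 20 to 25 minutes, although a match won't prove that was the difference.
3. An immunoassay or radiolabel could count fragments as intact VIP, lengthening their half-life.

Ask the authors about these, plus species, temperature and inhibitors. If VIP holds steady in heat-inactivated homogenate, I'd trust your value and report it with the protein concentration.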